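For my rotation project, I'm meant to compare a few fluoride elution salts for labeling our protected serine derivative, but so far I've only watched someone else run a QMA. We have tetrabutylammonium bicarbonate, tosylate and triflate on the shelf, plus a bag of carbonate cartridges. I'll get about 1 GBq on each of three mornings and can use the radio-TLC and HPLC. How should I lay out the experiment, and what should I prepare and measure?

I'd test all three salts each morning, rotating their order, to get three replicates.

1. Prepare equimolar eluents, about 20 µmol in 1 mL of 1:1 acetonitrile and water, plus product and racemic standards.
2. Condition each cartridge with 10 mL of the matching 0.5 M sodium salt, then 10 mL of water. Otherwise, carbonate contaminates your neutral eluents. Check by passing the aqueous salts through spare conditioned cartridges, comparing pH before and after.
3. Load about 250 MBq each, elute, and dry azeotropically.
4. Label identically, using your group's method or 2 to 5 mg precursor in acetonitrile at 85 °C for 10 minutes.
5. Record decay-corrected trapping, elution, drying losses and vial residue, then TLC conversion, HPLC identity and chiral purity of precursor and product, since serine derivatives can racemize or eliminate. N-Boc methyl esters may racemize with all three salts, so if yours does, ask about an N-trityl tert-butyl ester.

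Rehearse without activity, then have someone supervise your first run. Keep every cartridge and waste vial for counting.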